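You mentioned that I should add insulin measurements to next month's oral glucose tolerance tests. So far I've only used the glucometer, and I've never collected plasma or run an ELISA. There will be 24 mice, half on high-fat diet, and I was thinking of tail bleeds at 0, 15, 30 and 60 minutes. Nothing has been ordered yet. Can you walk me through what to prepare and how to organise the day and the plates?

Use a mouse ultrasensitive insulin ELISA that takes 5 µL of plasma, such as Crystal Chem's. Your 96 samples need three plates in duplicate, including standards.

1. Order four plates from one lot, allowing for practice, plus EDTA capillary tubes. Find a chilled centrifuge, multichannel pipette and 450 nm reader.
2. Check that your protocol covers the blood volume. Practise bleeding, and test chow and high-fat plasma, since the latter may need diluting.
3. Run two days of 12 mice, balanced by diet, with a helper and prelabelled tubes.
4. Fast for five to six hours and give your usual glucose dose, commonly 2 g/kg. Dosing batches of six, two minutes apart, avoids clashing bleeds.
5. At each time point, read glucose and collect about 30 µL of blood onto ice. Stroke the tail gently, because haemolysis degrades insulin. Keep your usual 120-minute glucose reading.
6. Spin within 30 minutes at 2,000 g for 10 minutes at 4°C, then freeze the plasma at −80°C.
7. Keep each mouse's samples on one plate, with four mice per diet, standards and a pooled plasma control. Wash thoroughly and fit a four-parameter curve.

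Store the plasma in PCR strips matching your plate map, which makes loading quicker and prevents mix-ups.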